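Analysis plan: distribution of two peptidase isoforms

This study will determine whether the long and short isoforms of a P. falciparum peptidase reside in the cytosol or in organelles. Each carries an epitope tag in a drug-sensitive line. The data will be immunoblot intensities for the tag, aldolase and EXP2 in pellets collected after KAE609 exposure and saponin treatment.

Synchronized 30–34 h trophozoites in normal-sodium medium will receive 0, 100 nM or 1 µM KAE609 for 2 h, followed by 0.05% saponin prequalified for drug-dependent aldolase loss. The primary outcome is tag/EXP2 at 1 µM relative to vehicle, because weaker treatment can misclassify a cytosolic isoform as organellar despite complete aldolase clearance. Residual aldolase will trigger a review of stage and saponin before any dose increase. Since the dose is extrapolated from one enzyme, still-declining retention will prompt additional doses, and soluble luminal markers will verify organelle integrity.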